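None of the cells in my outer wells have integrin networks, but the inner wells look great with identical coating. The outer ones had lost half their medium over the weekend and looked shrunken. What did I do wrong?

Your outer wells dried down, which is the classic plate edge effect. Losing half the volume roughly doubles the osmolarity, enough to explain both the shrinkage and the missing networks. The inner wells show that your coating is fine.

For the next plate, I'd do the following:

1. Fill the outer wells with sterile PBS or water and use only the inner ones for cells. On a 96-well plate, that leaves you 60.
2. Use more medium before a weekend, about 200 µl per well in a 96-well plate or 1 ml in a 24-well plate.
3. Top up the incubator's water pan, check the door seal, and keep the plate away from the door and fan. Losing half in a weekend suggests low humidity.
4. If you need every well, use a plate with a fillable moat, or put it in a loosely covered box with a dish of sterile water.

To check the fix, weigh a plate of medium on Friday and again on Monday, aiming for less than about 5% loss, and look at the corner wells.

Exclude the dried wells, since refeeding won't make them comparable. You can probably use the inner ones, but check the volumes in the second ring first, as milder evaporation there could pass for a treatment effect.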